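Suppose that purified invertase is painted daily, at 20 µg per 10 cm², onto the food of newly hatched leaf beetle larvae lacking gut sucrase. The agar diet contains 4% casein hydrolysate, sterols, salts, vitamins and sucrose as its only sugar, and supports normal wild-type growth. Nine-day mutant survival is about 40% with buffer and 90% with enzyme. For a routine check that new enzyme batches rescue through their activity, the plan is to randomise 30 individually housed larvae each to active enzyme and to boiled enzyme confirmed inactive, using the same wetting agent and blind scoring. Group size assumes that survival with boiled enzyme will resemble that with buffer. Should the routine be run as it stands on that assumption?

Survival tells me whether a larva got enough usable food to last nine days. Boiled enzyme should resemble buffer unless something left after boiling feeds or harms the larvae.

My first thought is that denatured invertase is still protein. The dose is 2 µg per cm² daily, while just the top millimetre of a 4% casein hydrolysate diet holds about 4 mg per cm². Each painting adds 0.05% to that, and all nine add under 0.5%. The diet already supports normal wild-type growth, so I cannot get a meaningful rescue from those extra amino acids.

These mutants are short of usable sugar, though, and invertase can be heavily glycosylated. Even if carbohydrate matched the protein in mass, it would supply only 2 µg per cm² daily, a negligible energy source beside the casein. The enzyme is purified, so I am not adding the nutrient load of a crude extract either.

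Could catalysis persist? A little would matter, since an enzyme can release far more than its own mass of sugar, but the boiled material is confirmed inactive. Active enzyme may split sucrose on the agar before it is eaten, yet that is still rescue through activity, which is all this check asks. Any effect of wetting or daily handling is shared between groups, and individual housing prevents cannibalism and sharing of treated food.

That leaves the numbers. I expect about 12 survivors against 27. The 50-point difference has a standard error of about 10.5 points, giving power above 95% at the usual two-sided 5% level. Even if control survival drifted to 50%, power would be around 90%.

Survival with boiled enzyme remains an expectation, but it is well grounded and the group size leaves room for error. I would run the routine as it stands.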